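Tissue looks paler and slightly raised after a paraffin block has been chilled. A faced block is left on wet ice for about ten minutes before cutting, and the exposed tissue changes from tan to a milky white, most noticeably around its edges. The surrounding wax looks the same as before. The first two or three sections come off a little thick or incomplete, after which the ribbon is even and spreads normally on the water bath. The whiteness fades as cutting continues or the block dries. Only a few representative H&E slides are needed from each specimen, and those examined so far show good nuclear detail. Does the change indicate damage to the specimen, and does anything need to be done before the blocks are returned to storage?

No, this is normal rehydration. Exposed tissue absorbs water, swells slightly and turns milky, while the wax does not. The first few sections are uneven because the blade is removing that raised layer. Even ribbons, normal spreading and good nuclear detail all indicate that the specimen is fine.

Just blot the blocks, let them dry at room temperature and file them as usual. If your lab seals blocks for long storage or later immunostaining, add the thin coat of wax once the face is dry.

Keep discarding the first sections. For tiny biopsies, shorten the soak to a few minutes and approach the blade gently to save tissue. Reprocessing is only worth considering if a block stays soft or mushy, or its sections disintegrate on the bath.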